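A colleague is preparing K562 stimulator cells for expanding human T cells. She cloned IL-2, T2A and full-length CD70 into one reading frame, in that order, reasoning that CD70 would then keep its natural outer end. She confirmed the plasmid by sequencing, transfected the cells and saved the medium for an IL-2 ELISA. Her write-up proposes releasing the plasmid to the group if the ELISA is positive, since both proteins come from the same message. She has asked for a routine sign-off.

I would hold the sign-off, chiefly because of the gene order. CD70 is a type II membrane protein. When a protein of this kind follows a secreted one across a 2A junction, surface display can be almost entirely lost with little change in secretion. Her ELISA could therefore look excellent on cells that offer T cells hardly any CD70.

Her concern for the outer end is reasonable, since moving CD70 forward adds roughly twenty T2A residues there. Even so, a possible loss of potency is a better risk to take than losing the ligand from the surface. I recommend the following.

1. Rebuild with CD70 immediately behind the Kozak sequence. Use the whole coding sequence except the stop codon. Its signal anchor handles membrane insertion, so do not add a signal peptide.
2. Add T2A and then IL-2, which needs its native signal peptide and the only stop codon.
3. Run three transfections with equal total DNA: the new plasmid, the existing plasmid, and a mixture of separate CD70 and IL-2 plasmids.
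4. About two days later, assay the medium for IL-2 and stain unpermeabilized cells for CD70 flow cytometry. Permeabilizing would also count protein stranded inside the cell.
5. Eliminate either order if one of its products is largely missing relative to the mixture.
6. Co-culture the remaining candidates with T cells. If stimulation is poor, look for uncleaved fusion protein on an immunoblot.

She should be prepared for a well-expressed construct to be severalfold less active in co-culture than separate plasmids. That alone is no reason to discard it before trying it in its intended use.

Her original plasmid is worth including because the order effect is known only from 4-1BBL with IL-12, using one 2A peptide and one cell line, and its cause is unsettled. CD70-first is the best starting hypothesis, and the surface stain will decide.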